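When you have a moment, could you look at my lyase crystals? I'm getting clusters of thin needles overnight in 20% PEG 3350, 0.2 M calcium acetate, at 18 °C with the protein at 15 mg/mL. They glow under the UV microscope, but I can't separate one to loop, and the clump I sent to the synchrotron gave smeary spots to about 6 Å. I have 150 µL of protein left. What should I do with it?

Use the needles as seeds in less concentrated drops. The UV glow suggests protein, and overnight clusters usually mean excessive supersaturation. Smeary 6 Å spots from a clump say little about what a single crystal could do.

Crush a cluster in 50 µL of reservoir solution, vortex with a seed bead, and make tenfold dilutions in the same solution. Freeze the spare seeds. Spin your protein, then divide it like this:

- Spend about 20 µL on one 24-well tray. Try 10, 12, 14 and 16% PEG 3350 with 0.2 M calcium acetate, protein at 7.5 and 10 mg/mL, and seeds diluted 100, 1,000 and 10,000 times. Use 1 µL each of protein and reservoir, equilibrate for a few hours at 18 °C, then add 0.2 µL of seeds or streak with a whisker.
- Allow 40 µL for refining the best drops a week later. If you get showers, lower the PEG or dilute the seeds, and do the reverse for clear drops. If clusters persist, try 4 °C, 3 to 5% glycerol, or buffers from pH 6 to 8.5, avoiding phosphate and citrate with calcium.
- Reserve 40 µL for seeding into two commercial screens, using concentrated seeds and 200 nL of protein per drop on a robot. This is your best route to a different crystal form if the needles stay thin.
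- Keep the last 50 µL for repeats, flash frozen in small aliquots if it tolerates freezing.

Poor cryoprotection could also have smeared the spots, as 20% PEG 3350 alone is usually insufficient. Pass the next crystals briefly through reservoir solution made up with 20% ethylene glycol. A room temperature shot will show whether cooling is doing damage.

If you still only get needles, snap one off with an acupuncture needle, lift it on a mesh, and request helical collection on a microfocus beamline. A thickness of 5 to 10 µm can be enough.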